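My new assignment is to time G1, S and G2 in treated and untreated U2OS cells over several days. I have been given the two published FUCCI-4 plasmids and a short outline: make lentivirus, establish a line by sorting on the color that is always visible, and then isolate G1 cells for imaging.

The always-visible color is H1-Maroon1, and stably expressing it can slow U2OS proliferation, distorting the very timing I want. I'll excise it from the SLBP plasmid with EcoRI, religate and sequence before packaging, and add drug resistance markers for selection. Cdt1, SLBP and Geminin are enough to distinguish my three phases. For G1, I'll collect Geminin-low cells with moderate Cdt1 and SLBP, because those brightest for both are often quiescent or senescent. The growth defect is not well characterized, so I'll grow the finished line alongside its parent as a check.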